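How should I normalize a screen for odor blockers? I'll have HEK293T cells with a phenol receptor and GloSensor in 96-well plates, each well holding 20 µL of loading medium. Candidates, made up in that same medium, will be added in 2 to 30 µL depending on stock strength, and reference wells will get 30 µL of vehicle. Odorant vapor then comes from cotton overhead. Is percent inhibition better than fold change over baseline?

Best answer: Your tests and references will end up in different amounts of liquid. When the fluid that a stimulus passes through is also the sensor's life support, its quantity can set the sensor's gain, and any formula will credit that to the treatment.

Your wells will range from 22 to 50 µL, with the references at the top. You might expect the shallow ones to respond more, since vapor reaches their cells sooner. They actually respond less, perhaps owing to water loss, osmotic stress or a smaller substrate supply. An inert compound from a concentrated stock could therefore look like a good blocker. Fold change is no cure, because dim baselines can inflate it.

Thinning the medium from 50 to 20 µL removes about two thirds of the peak with no inhibitor present, so fix this at the bench. Make every well up to 50 µL, with matched vehicle and 4% GloSensor reagent. Then subtract unstimulated wells at each time point and calculate percent inhibition from the peaks, with blanks, references and candidates all at that same 50 µL.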